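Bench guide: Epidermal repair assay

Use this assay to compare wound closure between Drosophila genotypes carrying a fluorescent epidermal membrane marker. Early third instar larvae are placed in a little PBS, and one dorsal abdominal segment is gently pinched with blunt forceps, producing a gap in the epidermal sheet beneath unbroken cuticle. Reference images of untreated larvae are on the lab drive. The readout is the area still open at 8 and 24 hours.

Carry out this assay in PBS as usual. Gut and fat body escape when a needle opens the pressurized body in aqueous liquid, which is why punctures at this stage are made under mineral oil. Here the cuticle stays whole, so the organs have no exit, and oil has no established benefit.

1. Rinse off food and briefly anesthetize the larvae, so that you can see and grip the segment accurately.
2. Place them in a little PBS to prevent drying.
3. Pinch the same dorsal segment with consistent force and duration, because starting wound size affects closure time.
4. Inspect each animal and discard any with accidentally torn cuticle, since that is a different injury.
5. Image a few immediately to establish the initial gap for each genotype.
6. Move the rest to fresh food, alongside unpinched larvae handled identically to reveal any effects of handling.
7. Measure the open area at 8 and 24 hours, with genotypes concealed to avoid biased scoring.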